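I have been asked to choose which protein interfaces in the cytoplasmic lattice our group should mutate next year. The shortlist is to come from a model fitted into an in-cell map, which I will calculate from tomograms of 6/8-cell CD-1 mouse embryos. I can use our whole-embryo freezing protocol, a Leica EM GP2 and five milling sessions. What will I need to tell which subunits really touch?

My shortlist depends on placing helices confidently, so I need a high-resolution map and plenty of particles. Whole embryos, milled manually, deliver architecture at around 10 Å, which could leave the interfaces ambiguous.

The important choice therefore comes before freezing. Single blastomeres can be milled automatically, provide more lamellae from each embryo and need fewer particles for a given resolution. They vitrify with just 2.33% each of DMSO and ethylene glycol, against 7.5% for intact embryos. I suspect that reduction helps their contrast, but much of the advantage may come from the imaging equipment and milling.

After removing the zona, I'll allow up to 2 minutes in 0.5% trypsin/1 mM EDTA at 37°C, quench in 4% BSA/0.5 mM EDTA and dissociate through a 50 µm pipette. Lattice structure survives this, so the model will remain relevant.

The cells then get 3 minutes in KSOM with 1.75% of each cryoprotectant and 3 minutes at 2.33%. I'll space them apart, blot for 6 seconds and plunge within roughly 10 minutes of starting dissociation. All five sessions will go to automated milling of blastomeres.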